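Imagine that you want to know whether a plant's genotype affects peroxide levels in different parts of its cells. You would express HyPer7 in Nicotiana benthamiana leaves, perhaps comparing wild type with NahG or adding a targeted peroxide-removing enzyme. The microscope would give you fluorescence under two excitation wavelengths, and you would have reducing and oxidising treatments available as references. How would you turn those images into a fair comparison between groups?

A quick calibration could tell you that NahG is less oxidised than wild type even if the two were identical. We normally call the DTT reading the minimum. But DTT raises the ratio in NahG cytosol and plasmodesmata, and at wild-type plasmodesmata carrying targeted ascorbate peroxidase, or APX. Subtract that inflated value and you understate oxidation. One possible reason for the rise is that DTT makes a strained redox buffer generate oxidants. Resting NahG ratios look nearly normal, so they will not warn you.

First, rule out DTT as the minimum for those tissues.

Second, compare it with mock in every genotype, compartment and condition. Infiltrate matched leaves of several plants with water or 10 mM DTT, wait three minutes, and calculate R as F488 divided by F405. A clear fall gives you a working minimum, although it does not demonstrate complete reduction.

Third, if even one group fails to fall, compare the genotypes by raw ratios, or divide them all by the wild-type mock mean for that compartment. This is the step that protects your conclusion, because neither quantity contains a DTT reading.

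Fourth, if you really need a minimum, try APX targeted to the sensor's compartment, with no DTT. At wild-type plasmodesmata it lowers the ratio about as much as DTT does. It is not yet an established standard, so confirm the fall in your genotype against tissue lacking the enzyme.

Fifth, once you have a valid minimum, measure each genotype's own maximum three minutes after 10 mM peroxide. Use tissue without added APX, which suppresses the plasmodesmal response. Calculate 100 × (R − Rmin)/(Rmax − Rmin), and call it an operational index, because that dose does not saturate the wild-type cytosolic sensor.

For our comparison of NahG with wild type, the third step is enough, so plot both relative to wild-type mock.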